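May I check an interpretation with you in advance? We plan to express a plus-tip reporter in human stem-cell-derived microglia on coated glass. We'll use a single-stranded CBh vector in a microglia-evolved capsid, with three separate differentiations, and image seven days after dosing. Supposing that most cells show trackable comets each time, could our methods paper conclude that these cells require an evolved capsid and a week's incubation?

You would be inferring a requirement from a design in which the supposed requirement is always met. Success under those conditions shows that a recipe is sufficient. It feels like proof of necessity when it agrees with what everyone already believes, which is how untested precautions become fixed in protocols.

Your capsid and your seven days are both in that position. You could say that the combination works, but calling it required might commit your readers to needless expense and delay.

The belief doesn't always hold in a related culture. Neonatal mouse microglia in serum can be transduced by plain catalogue AAV-DJ, with a single-stranded CBh vector at 5 × 10^4 genomes per cell giving low, even, trackable expression within two days and no detectable induction of inflammatory markers. The explanation is unknown, and even in mouse cells labs have had mixed results. Your human cells may really need more, but you would have to find out.

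Package the same cassette in AAV-DJ, and run both capsids at that dose and threefold to either side. Score fluorescent cells and comets in five-minute movies on days two and seven, and check inflammatory genes against untreated and LPS controls. Recommend the week only if day two is inadequate, and the evolved capsid only if it outperforms AAV-DJ.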